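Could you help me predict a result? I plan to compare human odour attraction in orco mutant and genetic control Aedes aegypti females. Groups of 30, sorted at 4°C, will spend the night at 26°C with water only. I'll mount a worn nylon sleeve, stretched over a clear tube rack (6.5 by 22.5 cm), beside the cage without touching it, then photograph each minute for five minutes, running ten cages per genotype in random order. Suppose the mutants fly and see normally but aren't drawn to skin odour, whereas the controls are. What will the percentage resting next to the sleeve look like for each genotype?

Let's start with what this assay borrows from the arm-beside-a-cage test. A live arm supplies heat, moisture and continuously renewed odour, usually with some breath nearby to rouse the mosquitoes. Our sleeve supplies only stored odour, so we should expect a weaker response than an arm would give. But we are supposing that controls are drawn to skin odour, and a freshly worn sleeve close to the mesh should deliver it for five minutes. Losing the heat actually helps us, because orco mutants can still find a warm target.

Next we ask whether the sleeve and rack could attract mosquitoes on their own. Aedes do favour dark objects, and our mutants see normally, so dark nylon might collect a few. To erase the difference, though, it would have to draw mutants about as well as sight and skin odour together draw controls. That is unlikely, since visual attraction is much weaker without a carbon dioxide cue, the rack is clear, and neither nylon nor plastic gives off much host-like smell. Both genotypes also see the same object, so we would mainly get a slightly raised baseline. An unworn sleeve would measure that.

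We can estimate the baseline from area. The sleeve's face is about 146 square centimetres. If we assume a 30 cm cubic cage, that is roughly 3% of the inner surface, or about one mosquito in 30.

So we expect controls to gather beside the sleeve over the first few minutes and then level off, at very roughly 20 to 50% depending on the donor and airflow. Mutants should stay low and nearly flat, at roughly 0 to 10%. Ten cages per genotype should show that gap clearly, and we can read it as reduced attraction to human odour in the mutants.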